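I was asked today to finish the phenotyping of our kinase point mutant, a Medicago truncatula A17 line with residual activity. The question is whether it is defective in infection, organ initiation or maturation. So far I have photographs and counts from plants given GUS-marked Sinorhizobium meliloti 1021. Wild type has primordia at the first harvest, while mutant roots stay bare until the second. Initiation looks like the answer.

What do those bare roots actually establish? They show that this allele is slow with 1021, which serves A17 rather poorly. With residual gene activity, the apparent point of failure can move when the partner changes. Normal control timing is no reassurance, because wild type can keep its schedule with either a good or a middling strain. More plants would merely sharpen my estimate for this combination.

So the essential addition is a highly compatible partner, S. medicae WSM419. I'll inoculate both genotypes with each strain on the same day at the same density, adding a null line if I can get one.

For infection, I need GUS-marked versions of both bacteria to see curls and threads at roughly day 3. Timely primordia would not guarantee normal threads.

For initiation and progression, I'll keep separate counts of primordia, white nodules and pink nodules at roughly days 4, 10 and 18, shifting harvests to suit wild-type development. Each mutant group gets compared with its own strain's control. Then I'll test whether the mutant's deficit depends on strain.

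For maturation, I'll cut sections of pink WSM419 nodules near week four. Even fixing nodules may have surplus starch, disordered symbiosomes or a shortage of uninfected cells.

For function, separate plants will provide acetylene reduction near week three, in nanomoles of ethylene per milligram of nodule per hour, and dried shoot weights near week eight. I'll also give the fraction of nodules that are pink, so that a handful of active ones cannot misrepresent the root.

If initiation lags with both partners, I can assign that defect to the allele in these conditions. If it recovers with WSM419, the lag is strain-dependent, and I'll look at which defects remain in both. I can't predict the outcome, since this effect has little evidence behind it and no known mechanism.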